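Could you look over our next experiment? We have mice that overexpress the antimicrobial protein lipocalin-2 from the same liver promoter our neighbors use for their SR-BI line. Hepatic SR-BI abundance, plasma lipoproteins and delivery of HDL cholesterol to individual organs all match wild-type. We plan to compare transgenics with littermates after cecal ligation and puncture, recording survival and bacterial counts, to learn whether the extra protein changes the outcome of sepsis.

Treating these mice like the neighboring line would waste animals on unnecessary steroid arms. Those arms, with vehicle controls in every genotype, matter when altered HDL handling may drain adrenal lipid and weaken the corticosterone response. Your line shares only the promoter, and its cholesterol delivery is normal. Go ahead with the two-genotype design. Match age and sex, randomize surgical order, blind the surgeon, and give identical supportive care. Compare survival by log-rank test, and use the bacterial counts to assess whether clearance also differs.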